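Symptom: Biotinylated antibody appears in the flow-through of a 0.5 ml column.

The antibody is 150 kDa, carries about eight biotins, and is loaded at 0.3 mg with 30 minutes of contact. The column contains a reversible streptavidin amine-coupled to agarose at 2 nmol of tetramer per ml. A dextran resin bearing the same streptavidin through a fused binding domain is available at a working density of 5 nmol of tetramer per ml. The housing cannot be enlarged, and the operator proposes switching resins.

Likely cause: The column is overloaded. Estimate capacity in mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000. Two sites and an efficiency of 0.5 give 0.3 mg/ml, so this bed holds only about 0.15 mg.

Before switching: An oriented fusion can disappoint when it packs so sparsely that a densely coupled resin binds more despite damaged sites. Here the fusion has the higher molar density, so that concern does not apply. Both density and orientation favour it.

Remedy: Switch as proposed. At an efficiency of 0.75, the estimate is 5 × 2 × 0.75 × 150 ÷ 1,000, or about 1.1 mg/ml. The bed should saturate near 0.56 mg, and an 80% limit of 0.45 mg accommodates the sample.

Verification: These efficiencies are rough defaults, and a protein as large as an antibody may bind less well. Overload one new column for 30 minutes and take input minus flow-through and washes as the amount bound. Assay the eluate as well to confirm recovery.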